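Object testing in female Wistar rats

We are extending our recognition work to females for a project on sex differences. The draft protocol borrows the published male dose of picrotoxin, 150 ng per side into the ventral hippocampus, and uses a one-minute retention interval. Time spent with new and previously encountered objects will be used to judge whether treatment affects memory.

Low novelty scores can arise from seizure activity or poor sampling, so investigate those first.

1. Pilot the dose, because evidence comes from males and varies between laboratories. Even 100 ng can cause seizure signs in most unstressed rats.
2. Log shakes, twitches and convulsions from infusion through testing, and reduce the dose if they occur, since they confound preference.
3. Compare sample exploration against saline, because less exposure can resemble amnesia.
4. Counterbalance muscimol sessions to test hippocampal involvement, since dorsal inactivation can impair even one-minute recognition.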